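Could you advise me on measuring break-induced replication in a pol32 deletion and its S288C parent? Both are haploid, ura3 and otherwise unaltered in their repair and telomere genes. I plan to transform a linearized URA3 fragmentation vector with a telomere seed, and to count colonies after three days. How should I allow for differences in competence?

Any such allowance means dividing by something, and the result is skewed if your mutation changes that something for other reasons. Total AKT protein, for instance, can fall under prolonged inhibitor treatment and inflate a ratio based on it.

The corresponding danger here is that a seed-bearing circle can yield nothing in pif1-m2, despite needing no repair, probably because Pif1 acts on telomeric repeats. That comparison calls for a seed-free plasmid in every strain. But your strains have normal PIF1, and the seed-bearing circle works in both wild type and pol32.

So use the customary control, your uncut vector with an origin added. Transform portions of each preparation with 100 ng of circle or linear DNA, correct for the fraction plated, and divide linear by circular counts over at least three independent experiments.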